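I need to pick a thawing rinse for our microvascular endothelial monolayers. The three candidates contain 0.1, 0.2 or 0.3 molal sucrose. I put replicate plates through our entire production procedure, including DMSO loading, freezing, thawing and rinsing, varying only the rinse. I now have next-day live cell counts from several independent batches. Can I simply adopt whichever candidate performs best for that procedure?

You can. Compare the rinses within each batch, estimate the average differences with confidence intervals, and adopt the consistent winner, or the most convenient if they are indistinguishable.

Solute identity causes trouble when someone treats sucrose survival as a measure of volume tolerance alone. Endothelial cells may fare better in NaCl of equal nominal osmolality, though results conflict, so run both if you ever need that parameter. Your plates underwent the entire production procedure with the actual candidates. You have measured the outcome you care about directly, and a salt series would not alter their ranking.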